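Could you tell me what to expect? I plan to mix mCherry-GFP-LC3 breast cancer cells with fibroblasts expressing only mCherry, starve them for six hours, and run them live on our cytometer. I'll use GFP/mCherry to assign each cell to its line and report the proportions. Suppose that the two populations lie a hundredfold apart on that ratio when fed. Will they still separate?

You're dividing by something that your treatment can change, and when both parts of a fraction shrink together, their shared change disappears. With this reporter, lysosomes quench GFP and can destroy almost as much mCherry within six hours. That can conceal autophagic flux, although labs report mixed results and anyone measuring flux should check their own line.

For this to mislead you, however, your answer would have to depend on those modest losses. You're only identifying cells, across a hundredfold gap. Even if GFP halved and mCherry stayed put, the populations would remain about fiftyfold apart. Any accompanying loss of mCherry in the reporter cells would move them back towards their fed position.

Expect two clearly separated populations. Gate live single cells as usual, draw the ratio boundary between the clusters, and count them.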